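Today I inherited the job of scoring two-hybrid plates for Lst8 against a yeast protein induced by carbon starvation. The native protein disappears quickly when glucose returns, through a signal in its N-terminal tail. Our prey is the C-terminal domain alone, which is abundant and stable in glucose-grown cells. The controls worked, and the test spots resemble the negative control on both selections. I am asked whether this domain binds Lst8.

These spots grow when two fusions persist and bind in fed cells. If feeding sent my prey to the proteasome, I would distrust a blank and pour MG-132 plates with SDS. But this construct lacks the destruction signal and stays abundant in glucose, so there is no loss to prevent. I will score the ordinary plates as usual, checking for equal growth on −Leu/−Trp and comparing each selection with its negative control. My entry will say that no interaction was detected for this domain in this orientation. The full-length protein remains untested.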